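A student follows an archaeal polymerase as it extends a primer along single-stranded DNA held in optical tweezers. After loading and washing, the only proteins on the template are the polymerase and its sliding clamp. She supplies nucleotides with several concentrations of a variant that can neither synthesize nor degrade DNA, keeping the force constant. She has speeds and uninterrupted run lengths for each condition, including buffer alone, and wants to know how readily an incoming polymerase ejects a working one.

Begin with what ends a run. The working enzyme stops spontaneously at rate k₀, or a competitor at concentration c displaces it at rate k_ex·c. Independent rates add, so run durations are exponential with mean 1/(k₀ + k_ex·c). At speed v, the mean length is

L ≈ v/(k₀ + k_ex·c).

At a complete fork, k₀ can itself depend on c, because extra polymerases may bind and stabilize the helicase even when they cannot synthesize. That gain can hide displacement. Here the template carries only polymerase and clamp. There is no helicase to stabilize, so she can treat k₀ as constant and use the ordinary competition analysis. Rearranging gives

v/L = k₀ + k_ex·c.

A variant that occupies the primer after the resident has left adds nothing to this rate, because that run was already over. The slope therefore measures displacement, and the procedure follows.

1. Divide the traces into runs using one pause rule throughout, such as at least three seconds below one tenth of the mean speed, adjusted to suit the instrument.
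2. Estimate the smallest resolvable length from tethers that show no activity.
3. At each concentration, fit an exponential to the run lengths to obtain L, leaving out bins below that limit. Short runs are missed, so a raw average would be too high.
4. Calculate v/L using the speed measured in the same condition, and carry through the uncertainty in both quantities.
5. Fit a straight line against c, and check that its intercept agrees with the buffer-only value.
6. Report the slope as k_ex. With v in nucleotides per second, L in nucleotides and c in molar units, it has units of M⁻¹ s⁻¹.

At unchanged speed, runs fall to half their original length when c = k₀/k_ex. If the slope is indistinguishable from zero, she should report an upper bound for the concentrations tested.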